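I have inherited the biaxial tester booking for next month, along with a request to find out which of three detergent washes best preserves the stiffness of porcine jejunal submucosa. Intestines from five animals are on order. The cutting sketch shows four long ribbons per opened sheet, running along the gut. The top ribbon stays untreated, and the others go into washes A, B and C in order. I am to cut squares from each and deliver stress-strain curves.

First I must redraw the sketch so that every wash, and the untreated control, gets both smooth and wrinkled tissue. These regions lie side by side, so long ribbons could be different materials from the outset. A detergent may stiffen smooth tissue severalfold along the gut while hardly affecting wrinkled tissue. A wash could therefore look gentle purely through its position, in all five animals.

After removing the serosa, I will photograph the regions, separate them at their visible boundary, and record thickness and native DNA. I will mark the gut axis on every square and randomize each animal's squares among the four groups within each region. Matching collagen or histology would not let me skip this.

For each animal, I will subtract control stiffness from treated stiffness, and compare washes, separately by region and loading direction. Confidence intervals will use five replicates. I will pool regions only if their differences agree.

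The evidence for this regional behavior is narrow, so I will also compare smooth and wrinkled squares given the same wash.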